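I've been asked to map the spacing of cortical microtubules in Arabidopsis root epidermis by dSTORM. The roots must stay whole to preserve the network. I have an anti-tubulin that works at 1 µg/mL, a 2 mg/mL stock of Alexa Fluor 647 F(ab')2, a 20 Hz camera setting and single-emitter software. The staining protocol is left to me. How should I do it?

My instinct is to saturate the target, but I'll be picking out individual signals from inside something thick. In that kind of measurement, every added label is also interference for the others. It may light up beside the one being fitted, or contribute glow from another plane.

With a wall between coverslip and cortex, I can't rely on TIRF to exclude that glow. Close microtubules would be the first to blur together, so I'd overestimate spacing, assuming I saw filaments at all.

I won't borrow the animal-cell dose of 1-10 µg/mL secondary, then, since it can ruin whole-root reconstructions. The working range is known only from experience, about 0.04-0.1 µg/mL, and labs don't all agree, so I need my own comparison. After fixing the roots, lightly digesting the walls, permeabilizing and quenching with borohydride, I'll apply the primary at 1 µg/mL and start the secondary at 1:50,000, or 0.04 µg/mL, for three hours at 37°C, then wash and postfix. Alongside go 0.02, 0.1 and 0.4 µg/mL. Haze and colliding blinks will mean diluting further, while dotted filaments will mean overdilution or damage. I'll keep the most precise condition that gives continuous lines.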